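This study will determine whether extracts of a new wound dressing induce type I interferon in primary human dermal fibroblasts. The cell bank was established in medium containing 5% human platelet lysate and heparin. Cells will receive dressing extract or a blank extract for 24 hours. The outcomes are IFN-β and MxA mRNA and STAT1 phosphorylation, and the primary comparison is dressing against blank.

Baseline qualification will precede the primary comparison. Platelet lysate can stimulate these outcomes in glioblastoma cells, and a blank containing it could obscure a response to the dressing. The evidence is restricted and may not extend to fibroblasts. Dilution will not be relied upon, because 2.5% lysate can still trigger signalling.

At first passage, cultures will be divided between lysate and heparin-free 10% fetal bovine serum (FBS), provisionally for two or three passages. Blank-treated cells in lysate, FBS, and FBS plus heparin will be compared at equal density at 24 hours in three independent cultures. Blots will include phospho-STAT1, total STAT1 and a loading control. Transcripts will be reported as 2^(−ΔΔCt), with the FBS blank as the sole calibrator so that baseline differences remain visible.

Testing will begin when FBS baselines are low and stable and responses to interferon and transfected poly(I:C) are confirmed. Otherwise, adaptation will be extended. The primary analysis will use banked, adapted cells and one FBS lot. Lysate will be accepted only if baselines are equally low and responses similar.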